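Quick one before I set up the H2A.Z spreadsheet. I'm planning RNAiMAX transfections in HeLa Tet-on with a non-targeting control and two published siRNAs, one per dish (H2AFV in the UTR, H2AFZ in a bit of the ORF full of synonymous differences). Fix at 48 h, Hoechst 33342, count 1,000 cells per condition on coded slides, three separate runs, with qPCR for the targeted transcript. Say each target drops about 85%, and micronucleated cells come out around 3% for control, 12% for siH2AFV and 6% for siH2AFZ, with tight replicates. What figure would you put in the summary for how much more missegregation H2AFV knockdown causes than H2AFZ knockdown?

The two H2A.Z proteins differ by only three amino acids, and your qPCR covers just the targeted transcript, so my first thought is whether each siRNA also knocks down the other isoform. That would need a close match at the nucleotide level, though. The UTRs are divergent, and your ORF site is full of synonymous differences, so neither siRNA should appreciably cut the other message. With both targets down about 85%, the comparison is also evenly matched at the RNA level.

For the figure, subtract the 3% you get anyway. H2AFV knockdown adds 9 percentage points and H2AFZ knockdown adds 3, a ratio of three. Dividing 12 by 6 gives two, but that includes background micronuclei that neither knockdown caused.

I'd put about threefold, worded like this: "H2AFV knockdown produced about three times the increase in micronucleated cells seen with H2AFZ knockdown (12% and 6%, respectively, against 3% in controls)." Calculate the increases against each run's own control so you can show the spread.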